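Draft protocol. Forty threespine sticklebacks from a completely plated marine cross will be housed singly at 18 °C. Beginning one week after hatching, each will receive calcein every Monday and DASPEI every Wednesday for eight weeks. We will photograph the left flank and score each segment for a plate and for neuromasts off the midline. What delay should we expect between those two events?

Comments. Every observation after the first is made on an animal that has already been through the assay. Should an assay work less well with reuse, late events are the ones it misses, and they get dated later still.

Plates should come first, but your delay could be inflated. Repeated DASPEI is reported to label stickleback neuromasts unreliably, while calcein tolerates about two months of weekly use. The cause and size of the effect are unknown, so you can't correct for it, and other labs' results are mixed. This revision gives the order of events, inferred across fish:

1. Follow plates in eight fish with weekly 0.2% calcein for 10 minutes, and no DASPEI.
2. Each week, stain four new fish with calcein, then one or two days later with 0.025% DASPEI for 15 minutes. Image and retire them.
3. Order these fish by plate count, and tabulate plates against neuromast pattern.
4. Before trying to measure delays within individuals, check extra, repeatedly stained fish against stage-matched siblings stained for the first time, through all eight weeks.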